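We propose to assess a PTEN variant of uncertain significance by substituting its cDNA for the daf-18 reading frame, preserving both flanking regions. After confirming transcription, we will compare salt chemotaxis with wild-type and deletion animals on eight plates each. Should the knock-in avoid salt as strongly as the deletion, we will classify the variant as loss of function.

This comparison changes a residue and the whole gene's makeup together, then blames the residue. A cDNA from another species may underperform whatever its allele, and detecting its message doesn't exclude that.

Indeed, normal human PTEN also gives null-like salt avoidance when placed between the daf-18 promoter and 3′ UTR. The cause may be inadequate protein, but the consequence is clear either way: a benign variant would be called damaging.

Use the layout in which one PTEN copy does restore function, with the native promoter followed by GFP::T2A, PTEN and the unc-54 3′ UTR, and the selection cassette kept downstream. Establish rescue by reference PTEN beside wild type and a matched null. Then build your variant and the inactive G129E control identically, and classify the variant against the reference humanized strain.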